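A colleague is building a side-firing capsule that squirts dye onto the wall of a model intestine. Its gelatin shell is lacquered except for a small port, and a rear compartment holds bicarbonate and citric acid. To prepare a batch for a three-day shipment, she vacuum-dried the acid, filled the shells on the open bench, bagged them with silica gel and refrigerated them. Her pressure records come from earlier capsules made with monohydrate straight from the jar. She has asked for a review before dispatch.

The batch should be remade, chiefly because the acid was dried. Lacquer admits little water, so the monohydrate's own water helps generate the gas. Meanwhile, the immersed port appears to lose strength. A slower capsule therefore meets a weaker port and may fire at less than half the earlier pressure. Her existing records cannot vouch for this batch.

Dried acid also does not prevent deterioration when room air is sealed in with it. For this shipment, she should dry the air instead.

1. Use 1.2 parts bicarbonate to one part undried monohydrate by mass, about 420 mg in total for size 000.
2. Mix, fill and seal at 15–19% relative humidity, closing the seam with UV-curing glue.
3. Pouch the capsules in foil in that same air, then heat-seal the pouches.
4. Ship at room temperature without silica gel, since cold and desiccant both make shells brittle.

She can expect similar pressure with slower firing. If the recipient also needs constant timing, she should keep the humidity control and make these changes.

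1. Vacuum-dry the acid at 55 °C for three nights.
2. Replace the lacquer beside the powder with a more water-permeable polyurethane, which helps only together with the next step.
3. Protect the body and port with three dips of 7% enteric polymer in ethanol, using one that dissolves above pH 5.5. This does most to restore pressure.
4. Allow 30 minutes in simulated gastric fluid before transfer to intestinal fluid. An hour in acid risks rupturing the shell.

The evidence is limited to bench work on UV-crosslinked shells with 0.5 mm outlets. She should record pressure traces for at least five fresh and five stored capsules of her own design, noting humidity, lag, slope and failure site, and compare the peaks with the pressure her jet needs.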